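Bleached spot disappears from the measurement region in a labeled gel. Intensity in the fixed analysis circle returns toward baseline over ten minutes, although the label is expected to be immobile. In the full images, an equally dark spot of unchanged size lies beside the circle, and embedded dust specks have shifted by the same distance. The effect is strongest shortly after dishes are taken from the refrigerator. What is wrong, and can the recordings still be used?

The sample is drifting, most likely because the dish and gel are warming. The bleached spot slides out of your fixed circle and unbleached gel replaces it, mimicking recovery. The dust confirms the movement, and the spot's unchanged size and darkness are what an immobile label should give.

The recordings are probably usable:

1. Register each frame to the first using the dust specks, for example with Fiji's Correct 3D Drift on a dusty region away from the spot. Translation alone is usually enough.
2. Remeasure the spot in the aligned stack, subtract background, and divide by a nearby unbleached region to correct for fading and temperature effects on brightness.
3. Normalize to the prebleach value. A flat curve and constant spot width mean no detectable mobility over those ten minutes.

Discard any diffusion coefficients or mobile fractions from the original curves. Exclude frames where the spot leaves the field or the dust goes out of focus, since alignment cannot repair focus drift in a single plane.

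Next time, let covered dishes reach imaging temperature for 30 to 60 minutes, including ten clamped on the stage. Before bleaching, record a few minutes to check that the dust stays still. If it keeps moving, watch a scratch on the dish. A stationary scratch means the gel is sliding and needs an anchor, while a moving one points to the holder or stage.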